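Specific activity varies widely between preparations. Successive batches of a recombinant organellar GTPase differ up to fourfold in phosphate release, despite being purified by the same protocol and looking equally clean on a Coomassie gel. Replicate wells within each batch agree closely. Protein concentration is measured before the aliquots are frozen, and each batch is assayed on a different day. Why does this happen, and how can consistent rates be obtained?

Most likely, the amount of active protein surviving purification and thawing varies, which Coomassie cannot show. However, batch and assay day are confounded, so first assay all batches on one plate with fresh GTP and phosphate standards. Spin the thawed aliquots (20,000 × g, ten minutes) and remeasure their concentrations beforehand.

If soluble protein has dropped, use post-thaw concentrations and snap-freeze single-use aliquots in 10% glycerol. If rates converge without protein loss, standardise temperature, timing and GTP, and always include a reference batch.

Persistent differences suggest inactive protein or a contaminating phosphatase. Phosphate release from AMP indicates the latter, and adding gel filtration often helps with both. Always compare initial rates at matched protein, potassium and magnesium concentrations, because GTPases that self-assemble can change activity steeply with concentration.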